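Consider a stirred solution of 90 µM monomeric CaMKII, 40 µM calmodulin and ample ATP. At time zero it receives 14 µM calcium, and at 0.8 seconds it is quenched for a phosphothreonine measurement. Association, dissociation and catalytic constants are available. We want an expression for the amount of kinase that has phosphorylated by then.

Product accumulates from paired, calmodulin-bound subunits, so P = ∫Σ k(s)D(s,t) dt, where D counts pairs whose substrate has loading state s and k is their phosphorylation rate.

Each lobe gains ions at its own pace. Therefore obtain D by integrating mass-action equations for zero to two ions per lobe, including kinase binding and pairing, with free calcium equal to 14 µM minus bound calcium.

Substituting equilibrium loading makes scarce calcium fill both lobes instantly and can inflate P about a hundredfold, despite the severalfold loss from dropping partial states. That factor is theoretical, so test both calculations against your measurement.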